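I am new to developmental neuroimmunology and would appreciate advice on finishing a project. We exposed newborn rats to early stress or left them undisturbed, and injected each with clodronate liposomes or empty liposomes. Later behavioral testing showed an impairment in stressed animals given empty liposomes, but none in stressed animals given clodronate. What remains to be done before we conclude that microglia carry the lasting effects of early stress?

You still need to show that stress causes the impairment without the injection. Empty liposomes can themselves affect newborn microglia, so depletion may have prevented a deficit requiring two challenges. This possibility is unconfirmed but testable.

Repeat the experiment with saline and uninjected animals added to both rearing conditions. Compare stressed-minus-unstressed differences by sex, with confidence intervals: saline versus uninjected tests the procedure, and empty liposomes versus saline tests the particles. Matching deficits in these three, reduced by clodronate, would support your conclusion.

Meanwhile, report that depletion prevented an impairment in liposome-treated rats, which may depend on the vehicle or procedure.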